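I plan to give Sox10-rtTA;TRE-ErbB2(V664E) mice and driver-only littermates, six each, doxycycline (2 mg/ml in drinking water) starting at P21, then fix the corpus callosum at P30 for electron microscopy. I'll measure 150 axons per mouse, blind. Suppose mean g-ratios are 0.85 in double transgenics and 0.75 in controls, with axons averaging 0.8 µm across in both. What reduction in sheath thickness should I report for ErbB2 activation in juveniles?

The straightforward reading is that sheaths are about 47% thinner. Thickness is axon radius × (1/g − 1), giving roughly 0.133 µm in controls and 0.071 µm in double transgenics, and equal axon diameters make that a fair comparison.

Doxycycline-independent expression could undermine the juvenile timing if it had already impaired myelination before P21. However, basal Tet-On expression is usually a small fraction of the induced level, nothing here suggests substantial leak, and P21 to P30 covers active callosal myelination, when induction could readily produce this deficit.

The straightforward reading holds. Report approximately 47% thinner myelin at P30 after induction from P21, calculating thickness per axon and confidence intervals from the six mice per group.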